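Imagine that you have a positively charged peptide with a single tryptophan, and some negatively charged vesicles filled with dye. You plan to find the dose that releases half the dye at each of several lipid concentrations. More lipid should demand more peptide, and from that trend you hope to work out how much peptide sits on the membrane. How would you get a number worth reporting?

Leakage alone won't settle it. With L18W-PGLa on POPE:POPG, it gives partition coefficients up to roughly eight times those from tryptophan spectra, and either could be off. Watch for that with your peptide.

So compare both at two or three identical compositions, then spin out the vesicles and measure free peptide, controlling for recovery. Bound is total minus free.

If the spectra pass, split them into free and bound bands throughout your peptide and lipid range, since the coefficient can rise and fall. If they fail, report the separation values.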